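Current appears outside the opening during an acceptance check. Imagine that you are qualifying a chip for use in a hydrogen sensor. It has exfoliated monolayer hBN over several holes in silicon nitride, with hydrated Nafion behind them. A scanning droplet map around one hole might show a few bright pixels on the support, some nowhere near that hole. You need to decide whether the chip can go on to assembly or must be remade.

Hold on to the chip until you know where its wrinkles run. Although silicon nitride blocks protons, some hBN wrinkles that connect to a Nafion-backed hole carry current well out over it. The hole may lie outside your scan, so an apparently isolated bright patch can belong to a sound device. Rejecting every such chip wastes good membranes.

1. Rebuild the map from the settled portion of each trace. With a 500 ms dwell, the closing 100 ms is a suitable window.
2. Check the probe on bare Nafion, which should give a far greater current than the covered holes.
3. Obtain a picture of the wrinkles as they lie in the finished device. Atomic force microscopy after Nafion coating is one option. Make the field large enough to show the surrounding holes, because an image cropped to the current map can miss the connection you need.
4. Line up the two images on the rim of the mapped hole. Follow each wrinkle along its full length, and note which holes it meets.
5. Set the baseline and noise from flat supported hBN, keeping away from wrinkles and rims. Using the whole support would mix conducting pixels into the baseline and make the membrane's own current look too small.
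6. Flag the supported pixels that stand above this noise. Hotspots on rims and on wrinkles over a hole are normal and need no flag.
7. Sort the flagged pixels by whether a wrinkle links them to any hole. Give the linked ones their own line in the inspection record, without claiming how the protons travel.

If any flagged area has no such link, hold the chip and investigate leakage or damage there. If all are linked and the chip meets your other acceptance criteria, send it on to assembly.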